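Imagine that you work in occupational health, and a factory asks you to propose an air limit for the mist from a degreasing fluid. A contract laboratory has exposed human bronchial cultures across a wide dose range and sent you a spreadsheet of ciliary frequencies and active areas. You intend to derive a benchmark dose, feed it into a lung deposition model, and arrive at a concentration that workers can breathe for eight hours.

Most of you would filter on active area and fit whatever passes. But largely dead cultures can pass, with respectable frequencies too, because one set of flickering pixels generates both columns. Your curve flattens, your benchmark rises, and the workers get too generous a limit.

So ask first which filmed cultures were alive. You need resazurin, lactate dehydrogenase release, resistance and representative histology, even if that means another run. Subtract the resazurin blank from sample and vehicle, divide the first by the second, and multiply by a hundred, matching donor and run.

Take fifty percent as a starting cutoff, check it against pilot histology, and commit. Anything below it, with another assay confirming damage, leaves both fits and is reported as cytotoxic. Living cultures with little motion stay, although their frequencies count only with visible beating above noise.

Nobody has validated that cutoff, so recalculate at thirty, at seventy and with everything included. And before you model deposition, see whether leakage or barrier loss begins at a lower dose.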